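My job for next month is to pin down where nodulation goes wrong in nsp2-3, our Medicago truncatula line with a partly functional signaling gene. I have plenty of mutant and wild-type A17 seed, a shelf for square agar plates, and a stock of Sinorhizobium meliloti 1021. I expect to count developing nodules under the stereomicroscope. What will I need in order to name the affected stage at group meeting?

Ordinarily I'd use one strain and name the first stage that runs late, but here that answer depends on the strain. With 1021, nsp2-3 is slow to start. With Sinorhizobium medicae WSM419, it has no visible early delay, though infection and later nodules are still abnormal. I'd get no hint from A17, whose timing is the same with either. I'll therefore request WSM419, pour twice the plates, and score mutant against wild type under each strain at 4, 10 and 18 days after inoculation. My slide will have one panel per strain.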